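A microbiologist would expect gut bacteria to feel at home in diluted fecal liquid. Yet mouse fecal bacteria incubated in it show almost no labeling of new DNA, probably because it cannot sustain replication. Adding an equal volume of rich broth restores labeling.

Similarly, ammonia-oxidising archaea given extra ammonium can stop multiplying with fuel to spare. They probably exhaust their pyruvate, a supplement that removes the peroxide they make. In both cases, inadequate provisions masquerade as a property of the cells.

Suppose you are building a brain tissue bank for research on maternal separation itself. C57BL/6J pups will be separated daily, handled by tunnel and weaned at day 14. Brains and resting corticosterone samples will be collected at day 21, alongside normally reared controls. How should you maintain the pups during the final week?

Weaning makes you responsible for the entire food supply, and anything missing can pass for a treatment effect.

- Fecal liquid, or ammonium alone, corresponds to low-protein, vitamin-free recovery gel.
- Stalled replication corresponds to poor weight gain.
- Added broth or pyruvate corresponds to complete chow.

Gel alone lowers weight and raises corticosterone, plausibly through malnutrition, so your bank could misrepresent underfeeding as separation. Adding chow to gel weakens these effects, but chow alone is the simpler choice.

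Feed moistened complete chow, record weights, and add unseparated pups weaned early onto that chow. Expect weight and resting corticosterone near control values, not a scaled-down gel response, and do not reject tissue for lacking a rise.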